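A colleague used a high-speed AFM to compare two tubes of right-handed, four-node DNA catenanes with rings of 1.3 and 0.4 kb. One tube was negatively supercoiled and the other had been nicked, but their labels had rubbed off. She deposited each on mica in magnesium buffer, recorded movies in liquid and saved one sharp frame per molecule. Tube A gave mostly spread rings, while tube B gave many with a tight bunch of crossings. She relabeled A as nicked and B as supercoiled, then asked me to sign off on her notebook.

The labels may well be backwards. Her assignment assumes that supercoils stay visible, but small circles on Mg²⁺-treated mica lose most of their plectonemic crossings. A closed ring conserves ΔLk = ΔTw + Wr, and adsorption can move the deficit into twist. Meanwhile, right-handed linking induces positive writhe. A nicked large ring readily forms a positive loop encircled by its partner, which bunches the crossings, whereas negative supercoiling opposes that loop. Faster scanning changes none of this.

I asked her to do the following before signing.

1. Image known nicked and supercoiled unlinked plasmids in the same buffer, and count their self-crossings. If the supercoiled ones keep only a few, expect the nicked catenanes to be the more clustered sample, which points to B.
2. Classify every catenane by its crossing regions and the branches leaving each. Use open, taut, bow-tie, clustered and unclassified categories. Do this before rejecting untraceable molecules, since rejection preferentially removes clusters.
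3. Check topology where crossings are separated, using frames at 0.5–1 nm per pixel and contour lengths within about 7% of expectation.
4. Take height profiles along both duplexes at each crossing. The one with the greater full width at half maximum lies on top. Calculate reliability as 1 − (smaller width / larger width), and distrust values below about 0.26. Recalibrate that cutoff against hand-labeled crossings from this instrument.
5. Flip the weakest call and see whether the topology changes. Even with four calls in five correct, fewer than half of four-crossing molecules will be entirely right.

The reversal is established only for this geometry with Mg²⁺, and the loop explanation is plausible but not independently confirmed. She should settle the labels by running both tubes on a gel beside a freshly nicked aliquot.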